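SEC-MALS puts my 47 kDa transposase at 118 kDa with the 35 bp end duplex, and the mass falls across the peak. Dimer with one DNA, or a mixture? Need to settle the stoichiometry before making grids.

It's probably a mixture, though a dimer with one DNA may be the main species. Your duplex is about 22 kDa, so 2:1 predicts 116 kDa and 2:2 predicts 137 kDa. The falling mass means 118 kDa is an average, which could also come from a 2:2 complex dissociating or overlapping with free dimer at 94 kDa.

First, reanalyse the run with protein conjugate analysis if you collected both UV and refractive index. Use dn/dc values of 0.185 mL/g for protein and about 0.17 for DNA, with each component's extinction coefficient. About 94 kDa of protein with 22 kDa of DNA across the peak centre supports 2:1, while DNA approaching 43 kDa at the front suggests 2:2. Check a BSA monomer too, since poor detector alignment or band broadening correction can create a slope.

Then rerun at three to five times the concentration with 0.5, 1 and 1.5 duplexes per monomer. A mass that climbs towards 137 kDa points to 2:2, while a plateau near 116 kDa despite excess DNA supports 2:1. If it stays ambiguous, use native mass spectrometry or mass photometry, bearing in mind that the latter's dilution can dissociate complexes.

For grids, use the condition giving the flattest mass, take the front half of the peak and keep a slight DNA excess. Classification can handle some remaining mixture.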